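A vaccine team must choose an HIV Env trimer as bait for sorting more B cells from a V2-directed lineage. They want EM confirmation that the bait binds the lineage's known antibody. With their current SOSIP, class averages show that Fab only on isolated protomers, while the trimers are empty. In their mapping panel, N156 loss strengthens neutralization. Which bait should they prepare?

Start by making the stabilized trimer with N156Q, as the neutralization gain suggests.

**Why not abandon trimer baits?** The Fab need not destroy trimers. It may require the assembled, occluded-open state, so closed bait could miss its relatives.

**What does the mutation accomplish?** Deleting this glycan loosens the apex and can make bound trimers easy to see. Evidence is sparse, so compare against the parent before sorting.

**Which checks come first?** Test PGT145 binding before purifying with it, then establish trimer integrity by EM without Fab. Certain N156 mutants bind PGT145 weakly and yield more non-native particles.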